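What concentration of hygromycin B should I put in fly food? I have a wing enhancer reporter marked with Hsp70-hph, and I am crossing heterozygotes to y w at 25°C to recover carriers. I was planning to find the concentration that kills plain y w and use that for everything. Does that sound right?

That dose could kill your carriers as well. Hsp70 leakiness can support G418, puromycin and blasticidin selection, but hph may need induction. Give the vials 30 minutes in a 37°C bath 24 hours after setup, then every two days through day 7. Titrate on both your cross and y w, with and without heat, since insertion site matters and only one site underlies the hygromycin evidence. Use the lowest dose at which no y w survive and your cross yields about half its equally heated vehicle control. Confirm that survivors are carriers by PCR.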